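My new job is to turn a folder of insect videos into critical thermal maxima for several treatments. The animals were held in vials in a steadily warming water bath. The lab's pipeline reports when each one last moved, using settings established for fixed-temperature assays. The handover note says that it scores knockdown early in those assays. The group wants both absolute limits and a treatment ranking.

The noise threshold was set at a fixed temperature, yet these recordings come from warming water. That makes the handover note a poor guide to the sign of the error. Faint twitches will still be missed, but any bubble or flicker that clears the threshold after coma becomes the endpoint. I should provisionally expect maxima that are too high, by the ramp rate multiplied by the delay. This expectation rests on little evidence, so I won't apply a blanket correction.

First I need blank vials filmed over the full temperature range, giving me a threshold for this assay. I'll subtract it from activity totalled every 15 seconds, floor the result at zero, and review footage wherever movement appears long after activity has collapsed.

The deciding check is manual scoring of a subset from every treatment. Positive automated minus manual differences would confirm overestimation, and a method-by-treatment interaction would put the comparisons in doubt. Last midline crossing and distance travelled will give additional comparisons. The absolute limits must wait for that validation.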